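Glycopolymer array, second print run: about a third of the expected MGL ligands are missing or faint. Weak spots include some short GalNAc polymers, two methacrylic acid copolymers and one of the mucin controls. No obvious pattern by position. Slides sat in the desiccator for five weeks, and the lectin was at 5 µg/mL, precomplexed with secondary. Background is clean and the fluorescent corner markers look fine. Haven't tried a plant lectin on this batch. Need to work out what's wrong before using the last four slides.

My best bet is that MGL binding is marginal, so the lower-avidity ligands have dropped out first. Too little calcium or tired lectin would do that. I'll use a fresh aliquot in Tris-buffered saline with 2 mM CaCl2, keeping calcium in every wash and avoiding phosphate.

Next likeliest is poor deposition or attachment, since short and acidic polymers can immobilize badly and the corner markers say little about them. Storage damage comes last, as GalNAc should survive five dry weeks.

I can separate these without spending a new slide. I'll strip the used one with 10 mM EDTA, rinse, rescan for residual signal, then probe with labeled Vicia villosa lectin at about 5 µg/mL. Bright spots where MGL failed would point to the MGL assay. Spots that stay faint would suggest missing material, though that mucin may simply have little exposed GalNAc.

If the sugars are there, I'll use one fresh slide to compare MGL at 5 and 20 µg/mL, scaling the secondary to match and including an EDTA control if the subarrays allow. If they're missing, I'll check the source plate and coupling groups, then reprint at higher concentration on fresh slides, saving the remaining ones for the ligands that printed well. Should the results be ambiguous, coating a few suspect polymers on a plate will test whether they bind MGL at all.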